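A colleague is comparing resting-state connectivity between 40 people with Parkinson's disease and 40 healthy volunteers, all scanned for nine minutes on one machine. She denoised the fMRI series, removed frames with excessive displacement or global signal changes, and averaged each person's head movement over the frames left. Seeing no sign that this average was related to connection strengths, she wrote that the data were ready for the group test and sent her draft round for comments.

Her check is worth keeping, but it cannot support that conclusion alone. Scrubbing took the largest movements out of her average, and the average says nothing about frames lost to signal jumps. A patient with bouts of tremor could appear as still as a volunteer while supplying far less data. Connectivity could depend on that loss and still pass her test.

I would ask her to add the scrubbed-frame total and the retained share, which are equivalent with identical scan durations. For these and for motion, she should compute the correlation with every connection across participants, then build a chance distribution by repeatedly permuting the measure. The observed and chance densities should have over 95% of their area in common in each case.

Otherwise, she should re-examine the denoising, exclude faulty scans and extreme outliers, and test again. Remaining failures may justify dropping the lowest-retention participants singly until all checks pass, but many removals would call for different denoising. Since the cutoff has little validation, her draft should show every overlap before and after exclusions, all settled ahead of the group test.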